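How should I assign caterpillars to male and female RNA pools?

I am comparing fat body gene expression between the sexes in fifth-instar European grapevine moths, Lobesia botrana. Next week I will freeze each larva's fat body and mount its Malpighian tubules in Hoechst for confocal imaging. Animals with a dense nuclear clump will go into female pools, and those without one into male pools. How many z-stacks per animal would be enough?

Identify testes or ovaries while each larva is open, and build your pools from that. Freeze the fat bodies separately, write the gonad result on each tube, and pool only animals whose sex is established. Practise on spare larvae so that the search does not delay freezing.

No number of stacks will make a negative trustworthy. Your clump consists of W chromosome copies, and although big nuclei hold more copies, the visible body does not always keep pace. Female L. botrana show it plainly as third instars, but by the fifth instar their largest nuclei may have only a speck or nothing. Your male pools could therefore contain female tissue, shrinking real expression differences and making female-specific transcripts appear in both sexes.

A body seen consistently across many nuclei still supports a female call. If you find neither that nor recognisable gonads, mark the tube undetermined and leave it unpooled. Imaging would suit third instars, checked against known males and females of that age, but switching stage would also change the expression you are measuring.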